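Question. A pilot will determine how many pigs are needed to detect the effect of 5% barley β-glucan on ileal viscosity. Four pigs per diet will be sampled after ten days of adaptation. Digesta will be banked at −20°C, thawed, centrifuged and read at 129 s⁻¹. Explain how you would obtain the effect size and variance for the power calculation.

Model answer. Both estimates assume that a routine temperature step leaves the measured property alone. Such steps can abolish a signal in a sample that otherwise seems normal. Boiling a cell extract, for instance, can make one protein undetectable by antibody, possibly through clumping, while the reference protein shows up as usual.

The risky step here is freezing, which probably aggregates β-glucan. Thawed samples from both diets can be almost equally thin, so the pilot could suggest a negligible effect with misleadingly little scatter. Extra pigs would not correct that.

The pilot must therefore uncover what freezing hides. Read each supernatant both unheated and after 10 minutes at 80°C in a sealed tube, mixed and cooled to the same measuring temperature. Heat the control samples too, since they also thicken. Base the power calculation on heated β-glucan samples against heated controls, using log-transformed values to handle the wide spread.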